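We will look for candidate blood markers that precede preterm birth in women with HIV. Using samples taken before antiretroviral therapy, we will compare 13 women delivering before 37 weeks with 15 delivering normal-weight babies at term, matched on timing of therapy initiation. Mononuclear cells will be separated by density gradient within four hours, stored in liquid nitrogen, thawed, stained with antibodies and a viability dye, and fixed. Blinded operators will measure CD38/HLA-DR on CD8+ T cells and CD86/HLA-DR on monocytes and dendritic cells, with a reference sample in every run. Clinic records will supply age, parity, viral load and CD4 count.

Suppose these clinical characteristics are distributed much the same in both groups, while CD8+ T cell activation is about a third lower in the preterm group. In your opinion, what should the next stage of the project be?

My first thought is whether something other than the coming preterm birth could lower CD8+ T cell activation. CD38/HLA-DR expression tracks HIV replication and falls with treatment, so a group with less virus or more therapy could easily look a third lower. But these samples precede therapy, initiation timing is matched, and viral load and CD4 count are similarly distributed. It would take a substantial imbalance to produce this gap, and the facts leave little room for one.

Next I wonder about freezing and thawing, which can preferentially kill activated cells. To create the difference, that loss would have to be considerably greater in the preterm samples. With separation within four hours, common storage, a viability dye, blinded operators and a reference in every run, I see no reason for that. Shared losses would be more likely to blur a difference than create one.

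What remains is that this is one finding among several markers in 28 women. Activation varies widely between people, so the true difference may well be smaller than a third, and a group difference need not classify individuals well. That limits the claim to a candidate marker, which is what the study set out to find.

I would therefore take lower pretreatment CD8+ T cell activation forward to validation in a larger, independent cohort of pregnant women with HIV. I would prespecify the CD38/HLA-DR gate and direction of effect, keep the same processing, and size the study for a smaller difference. I would sample within a defined gestational window, date pregnancies by early ultrasound, and record spontaneous and medically indicated preterm births separately. The main test should be whether activation improves prediction beyond age, parity, viral load, CD4 count and treatment details. Mechanistic work or clinical use can wait until the association replicates.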